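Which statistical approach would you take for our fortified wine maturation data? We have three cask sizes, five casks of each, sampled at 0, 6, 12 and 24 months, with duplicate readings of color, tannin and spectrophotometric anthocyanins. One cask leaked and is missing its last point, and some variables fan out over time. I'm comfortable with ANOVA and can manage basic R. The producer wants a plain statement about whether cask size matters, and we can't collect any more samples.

I'd fit a linear mixed model for each variable, with cask as a random effect. It works much like repeated-measures ANOVA but keeps the leaked cask's earlier readings.

- Average the duplicates first, since your replicates are the fifteen casks.
- Log-transform the variables that fan out, and treat month as a factor, because maturation is rarely linear.
- Load lmerTest, fit `m <- lmer(log(y) ~ size * month + (1 | cask), data = d)` with size also a factor and unique cask IDs, and run `anova(m)`. The interaction tests whether the sizes change differently over time.
- Load emmeans and use `confint(pairs(emmeans(m, ~ size | month, type = "response")))` for ratios between sizes. Choose one main outcome beforehand, such as color at 24 months.
- Plot each cask's trajectory and the residuals, then refit without the leaky cask in case it was already oxidizing.

If the residuals still fan out, use nlme with varIdent to allow a separate variance for each month. A simpler fallback is one-way ANOVA on each cask's change from 0 to 24 months, which loses only one cask.

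If your anthocyanins come from sulfite bleaching, keep them secondary and check their spread between casks. As pigment polymerizes, they become a small difference between two readings, so five casks may miss even a sizable effect.

Tell the producer something like, "After two years, small casks had X% more color than large ones, plausibly between Y and Z%." Agree first on what difference matters commercially, because a nonsignificant result with a wide interval is inconclusive.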